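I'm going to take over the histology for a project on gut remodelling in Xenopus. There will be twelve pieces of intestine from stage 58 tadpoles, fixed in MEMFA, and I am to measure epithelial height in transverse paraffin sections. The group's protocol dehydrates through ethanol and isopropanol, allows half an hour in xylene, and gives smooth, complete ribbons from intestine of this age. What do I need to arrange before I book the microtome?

Frog tissue and half an hour of xylene ring a bell. Early Xenopus embryos, still full of yolk, are the specimens that bench experience says cut better after 12–16 hours of clearing, in spite of the standard advice about brittleness. If I were being handed blastulae or gastrulae with no working protocol, I would be planning around an overnight step.

But I am getting intestine from tadpoles in metamorphosis. No benefit has been established for stages this late, and the group's protocol already produces the ribbons I need from this very tissue. That settles it, and I have no reason to spend specimens comparing clearing times.

What the job does need is careful orientation, since an oblique cut makes an epithelium look taller than it is. I will dehydrate as written, clear for half an hour, infiltrate as usual, and stand each piece upright in its mould. I can embed on the day I clear, so I'll book the microtome for the following morning.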